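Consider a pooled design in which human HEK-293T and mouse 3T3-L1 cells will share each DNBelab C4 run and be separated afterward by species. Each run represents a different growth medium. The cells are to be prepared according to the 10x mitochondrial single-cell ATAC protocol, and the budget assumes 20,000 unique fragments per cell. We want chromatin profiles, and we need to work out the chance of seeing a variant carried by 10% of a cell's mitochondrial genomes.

Replace the protocol's formaldehyde with cold absolute methanol. The benefit follows from how fragments sample the genome.

If a cell yields F fragments, a fraction f is mitochondrial, and each supplies L bases, mean mitochondrial depth is approximately d = FfL/16,500. Under Poisson sampling, a variant at frequency p appears at least once with probability 1 − exp(−pd).

Fixation sets f. For these lines on C4, expect about 0.1–0.2 with formaldehyde and 0.6–0.7 with methanol, a gap that remains unexplained. Taking the midpoints and L = 100 gives depths near 18 and 79. At p = 0.1, you would miss the variant in about one carrier in six with formaldehyde, and almost never with methanol. Transcription start site enrichment improves too.

Accordingly, give each pool 10 minutes on ice in 1 mL of precooled absolute methanol. Pellet it (300 × g, 5 minutes, 4°C), rinse in cold PBS, and permeabilize in 0.1% NP-40 lysis buffer for 10 minutes on ice. Wash, build the C4 libraries, and count variants after aligning with nuclear mitochondrial copies masked.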